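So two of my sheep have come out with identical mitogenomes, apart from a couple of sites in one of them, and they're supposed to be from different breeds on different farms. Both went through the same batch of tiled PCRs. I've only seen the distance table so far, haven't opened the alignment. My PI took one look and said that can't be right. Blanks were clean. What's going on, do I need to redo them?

Don't redo them yet, because this could well be real. Sheep breeds share maternal lineages, most European sheep fall in haplogroup B, and many breeds were built by crossing rams onto local ewes, which leaves the mitochondria unchanged. Two differences is closer than most unrelated pairs, so it deserves a check, but it is quite possible.

Open the alignment first, since the next likeliest explanation is the analysis. Distance tables often ignore Ns and gaps, and some pipelines fill poorly covered regions with the reference, so either can make sheep look alike. Check that both have real coverage across every tile, especially the control region, and came from different raw files. If they don't, correct the input or mask the weak regions, then repeat only the missing tiles.

Then look at the reads at those two sites. Clean, well-supported differences away from primers and read ends favour two different animals. If they are poor calls or sit in the control region's tandem repeats, the sequences may be effectively identical. That keeps open the third possibility, that one animal was sampled or pipetted twice, which clean blanks cannot exclude. Mixed bases at sites that vary among your other sheep would suggest cross-contamination. Look at the rest of the batch too, as many near-identical pairs would point to a shared technical problem.

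If doubt remains, or your PI wants independent evidence, re-extract both from the original material on separate days and sequence the control region plus the tiles containing the two differences. If both differences fall in one tile, be sure to include a variable tile where the sheep currently match, since the odd tile could be the only one that came from the right animal. If the results hold, keep both mitogenomes. If one changes, redo that animal in full from the new extract.

The one thing this can't catch is two original tubes from the same sheep. A few microsatellites or a SNP panel will settle that, and if the genotypes match you need to resample. It is also worth asking the farms where their foundation ewes came from.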